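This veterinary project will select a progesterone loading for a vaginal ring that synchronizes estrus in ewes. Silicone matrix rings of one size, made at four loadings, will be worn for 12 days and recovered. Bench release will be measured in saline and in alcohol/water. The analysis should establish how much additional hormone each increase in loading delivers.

Residual drug in recovered rings will determine delivery. Scant vaginal fluid may saturate despite absorption, capping release while alcohol/water curves still separate. Overlapping saline curves will count as a warning, and similar losses at two worn loadings, with most drug remaining, as confirmation.

For each loading separately, we will fit the sink curve P(t) and solve P(12/(1 + γ)) = mean mass lost. One shared slowing factor γ would hide a plateau. We will only interpolate γ and, because evidence is thin and comes from women, test predictions on a withheld loading.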